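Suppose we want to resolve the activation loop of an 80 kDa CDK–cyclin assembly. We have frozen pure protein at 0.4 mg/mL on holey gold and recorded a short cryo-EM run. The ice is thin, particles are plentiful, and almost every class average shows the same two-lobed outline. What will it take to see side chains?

Broaden the orientations before freezing by adding 200 µM of the lysine-rich, 21-residue additive peptide resembling cyclin B1's amino terminus.

To see why, note that each image supplies one central plane of Fourier space. Identically facing particles repeat that plane. Tilting by θ, with random in-plane rotations, sweeps out a fraction sin θ, leaving half unsampled at 30°. Full coverage therefore requires the particles themselves to turn.

The peptide may achieve this by occupying the air–water interface, though evidence is thin. Before collecting fully, verify coverage in 3D from at least 500 movies against peptide-free grids.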